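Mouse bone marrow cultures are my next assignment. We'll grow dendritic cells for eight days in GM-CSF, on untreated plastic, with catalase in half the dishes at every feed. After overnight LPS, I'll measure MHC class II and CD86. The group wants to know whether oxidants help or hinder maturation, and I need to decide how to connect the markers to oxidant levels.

Eight days of mopping up a secreted molecule gives its makers ample time to change their output. The level within them could then end up lower, unchanged or higher. If I label the catalase dishes "low oxidant", I risk reversing the answer.

Human monocyte-derived dendritic cells can gain intracellular oxidant signal during prolonged catalase treatment while their medium loses H₂O₂, probably because production increases. For mouse marrow, that's only a suspicion.

To settle it, I'll follow medium peroxide with Amplex UltraRed and cellular oxidants with CellROX, on day one and at harvest. I'll also cross catalase with MitoQ or vehicle, titrating from 20 nM for a lower signal and normal survival. If MitoQ copies catalase, I'll favour oxidant loss. If catalase brightens the cells and MitoQ reverses the marker changes, I'll favour oxidant gain.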